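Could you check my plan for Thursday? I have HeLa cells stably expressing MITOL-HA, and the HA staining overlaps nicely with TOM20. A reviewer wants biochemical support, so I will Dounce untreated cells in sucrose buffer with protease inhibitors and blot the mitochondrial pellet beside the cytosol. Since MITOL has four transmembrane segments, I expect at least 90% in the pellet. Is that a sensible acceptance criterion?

Drop that criterion and expect a band in both lanes. Despite its four transmembrane segments, a substantial share of tagged MITOL can detach during fractionation, so the pellet understates what was mitochondrial. The ATPase p97/VCP may keep extracting it after lysis, which protease inhibitors would not prevent.

Add the p97 inhibitor NMS-873 to your lysis buffer, starting at 10 µM, and work quickly on ice. Clear nuclei, spin at 3,000 × g and then 100,000 × g, and blot every fraction. The inhibitor's own contribution is unproven, so process a vehicle-only sample alongside.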